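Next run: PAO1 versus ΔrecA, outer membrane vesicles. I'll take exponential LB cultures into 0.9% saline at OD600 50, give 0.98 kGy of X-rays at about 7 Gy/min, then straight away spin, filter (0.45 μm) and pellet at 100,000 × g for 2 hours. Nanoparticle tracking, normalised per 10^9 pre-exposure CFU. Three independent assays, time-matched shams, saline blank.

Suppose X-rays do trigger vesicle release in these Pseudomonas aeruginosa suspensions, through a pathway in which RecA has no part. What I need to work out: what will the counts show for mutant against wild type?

Let's work out the exposure first: 980 Gy at 7 Gy/min takes 140 minutes. Standard vesicle assays assume growing, aerated cultures, whereas our cells sit in saline at OD600 50, short of nutrients and soon of oxygen. We are measuring release from largely idle cells, with no recovery period.

Could the mutant get sicker and release less, falsely implicating RecA? That would require wild type to keep a substantial metabolic advantage during exposure. But this dose should leave only a small fraction of either strain able to form colonies, and RecA's benefit comes mainly through repair and regrowth, which our conditions hardly allow. Direct damage to membranes and proteins should be similar in both, and losing colony-forming ability doesn't immediately stop a cell from shedding membrane. A large mutant deficit is therefore unlikely.

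Normalising to CFU also assumes that equal biomass gives equal colonies. Cultures lacking RecA contain some cells that cannot form them, so at matched OD we could inflate the mutant's yield, roughly by tens of percent and perhaps twofold. That factor applies equally to its sham and cancels in the fold increase. Using pre-exposure CFU avoids the much larger distortion from differential killing.

Given a RecA-independent pathway, we should see counts rise above sham in both strains by a broadly similar factor, with comparable irradiated yields. The mutant may read somewhat higher per 10^9 CFU, so we should compare each strain with its own sham and check CFU per OD before interpreting a modest excess.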